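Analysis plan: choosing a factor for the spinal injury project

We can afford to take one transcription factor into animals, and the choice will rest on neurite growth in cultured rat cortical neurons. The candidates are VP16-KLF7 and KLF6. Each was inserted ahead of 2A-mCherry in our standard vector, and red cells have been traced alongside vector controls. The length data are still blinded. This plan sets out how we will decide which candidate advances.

Ordinarily we would advance whichever construct gave longer neurites, but that ranking would handicap KLF6. Placement ahead of 2A-mCherry can remove most of its growth effect, while VP16-KLF7 remains effective there.

Before ranking, we will repeat the assay with both candidates ending at their own stop codons, leaving KLF6 untagged. A separate EGFP plasmid will mark cells, at one part to four parts candidate or inert control plasmid, with total DNA constant. Because evidence for the penalty is limited, KLF6-2A-mCherry will run alongside. Only the unlinked constructs will determine our choice.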